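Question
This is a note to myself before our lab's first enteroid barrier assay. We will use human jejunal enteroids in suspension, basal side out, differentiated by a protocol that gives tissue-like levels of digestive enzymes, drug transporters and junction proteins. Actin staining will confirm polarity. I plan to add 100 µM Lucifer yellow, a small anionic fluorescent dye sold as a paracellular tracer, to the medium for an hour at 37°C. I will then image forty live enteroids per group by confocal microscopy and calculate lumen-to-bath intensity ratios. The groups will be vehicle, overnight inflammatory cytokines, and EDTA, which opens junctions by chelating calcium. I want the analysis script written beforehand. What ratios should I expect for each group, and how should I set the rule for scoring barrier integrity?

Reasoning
The natural expectation is a dark lumen with vehicle, perhaps a ratio below 0.1, something intermediate with cytokines, and nearly 1 with EDTA. Before we code that, let's see whether junctions are the only thing separating those groups.

Cytokines may change enteroid size and fill lumens with shed cells, and imaging depth dims the signal. Those could shift ratios, but with optical sections through clear lumen I doubt they would overturn the ordering. Inverted polarity would matter more, but your actin stain covers it.

Then there is the dye's route. Your cells have tissue-like drug transporters, they are at 37°C, and Lucifer yellow is an organic anion. I know as background that anion transporters move it in some cells, and that jejunum has apical efflux pumps such as MRP2 and BCRP. With the basal side out, any dye taken up from the bath could be pumped into a tiny sealed lumen. A tight barrier would actually help it accumulate, though labs' results are mixed on whether this happens in enteroids.

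Now the treatments carry extra differences. Cytokines can reduce transporter activity as well as loosen junctions, and EDTA lets concentrated dye escape. So vehicle lumens could match or exceed the bath, EDTA should sit near 1, and cytokines could move the ratio either way. I can't be sure basal uptake is fast enough, but I consider the risk substantial. A ratio clearly above 1 would point to transport, since diffusion only equalizes concentrations, while a ratio of 0.5 could mean either pumping or leakage.

So I wouldn't let the script equate bright Lucifer yellow with damage. Add a spectrally separate, near-neutral 4 kDa dextran to the same bath, since those pumps should not carry it, and score integrity on that channel. There I would roughly expect vehicle below 0.1, EDTA approaching 1, and cytokines variably between. Keep the ratios continuous and uncapped, and call an enteroid leaky when its dextran ratio exceeds the vehicle group's 95th percentile. A yellow lumen that excludes dextran should not, by itself, count as a failed barrier.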